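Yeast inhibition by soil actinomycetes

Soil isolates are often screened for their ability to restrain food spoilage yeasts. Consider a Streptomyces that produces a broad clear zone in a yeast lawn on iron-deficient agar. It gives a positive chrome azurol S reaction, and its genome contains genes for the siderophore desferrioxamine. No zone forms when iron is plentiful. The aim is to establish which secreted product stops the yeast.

Most workers would first delete a desferrioxamine synthesis gene and, if the zone vanished, consider the matter settled. That result shows only that the gene is necessary. Blocking a siderophore pathway can also remove other products that depend on it, and the iron result adds no independent proof, since iron represses the same pathway.

The decisive material is pure desferrioxamine. Determine how much the isolate releases, then expose the same yeast, on the same agar, to a series of doses surrounding that amount. Include the solvent alone and the iron-saturated compound. A narrow rim of inhibition leaves a broad zone unexplained.

Next, seek conditions that separate siderophore output from antifungal activity. Examine inactive mutants and extracts from several iron-deficient media, keeping the assay agar constant. High output without activity argues that the siderophore does not suffice. Fractionate parent and mutant cultures together, and test every fraction.

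Desferrioxamine may be named when the activity purifies with it and natural amounts reproduce the zone. Inactivation by iron loading then supports iron starvation as the mechanism.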